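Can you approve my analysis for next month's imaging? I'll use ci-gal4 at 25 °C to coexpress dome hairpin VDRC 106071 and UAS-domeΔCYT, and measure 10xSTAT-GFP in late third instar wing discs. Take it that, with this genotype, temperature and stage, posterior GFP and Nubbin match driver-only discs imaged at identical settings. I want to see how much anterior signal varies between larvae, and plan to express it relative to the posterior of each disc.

A hasty anterior-to-posterior ratio overstates knockdown when the posterior has itself become brighter. That happens with anterior dome or stat92E RNAi alone, which raises Unpaired expression and induces ectopic wing next door. Your posterior, however, already matches driver-only discs for both the reporter and Nubbin, with the very driver, constructs and stage you will use. That makes it a valid baseline, and you need no further control. Subtract background, divide anterior by posterior intensity in each disc, and report the spread of those ratios across larvae as planned.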